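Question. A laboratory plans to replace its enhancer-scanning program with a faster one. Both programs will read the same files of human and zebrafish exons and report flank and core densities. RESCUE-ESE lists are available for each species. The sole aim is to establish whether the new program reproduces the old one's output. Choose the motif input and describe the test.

Model answer. Annotation errors need not concern us, since both programs read identical files. Using a separate predicted list per species does raise a familiar danger, that prediction artefacts become apparent species differences. This requires the densities to be interpreted biologically.

The largely C-rich, A-poor zebrafish list favours amino acids avoided near its mammal-like boundaries, and probably understates enrichment. An evolutionary comparison would therefore need prior checks of composition and motif-free trends.

Here any such bias reaches both programs equally and cannot affect whether they agree. Use each species' own list as supplied. Run both programs with matching flank definitions, compare match positions, window counts and densities exon by exon, and accept the new one if they coincide.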